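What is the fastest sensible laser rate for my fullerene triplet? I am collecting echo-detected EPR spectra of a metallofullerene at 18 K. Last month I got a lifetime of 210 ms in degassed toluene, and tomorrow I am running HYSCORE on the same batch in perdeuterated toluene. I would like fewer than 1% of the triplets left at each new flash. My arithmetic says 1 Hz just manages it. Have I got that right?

Your arithmetic works for last month's sample, but tomorrow's triplet may last about a third longer. Molecular and solvent decay rates add, and yours total less than 5 s⁻¹. Switching to a deuterated glass can take away roughly 1 s⁻¹, even for a cage with no hydrogens.

Scale 210 ms by 1.3 to 1.4 and round up to 300 ms. Then f ≤ 1/[τ ln(1/r)], with r = 0.01, gives about 0.7 Hz. At 1 Hz you would have 3 to 4% left.

The scaling is thinly established, so get the real number before starting HYSCORE. Drop to 0.4 Hz and scan the delay after the flash to at least 1.5 s. Fit the slow, thermalized absorptive tail separately from the initial polarization loss. That tail gives your lifetime if spin–lattice relaxation is much quicker. Recompute the rate, then halve it to make sure that the amplitude per shot and the lifetime stay put. When you write up the value, state that the toluene was deuterated.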